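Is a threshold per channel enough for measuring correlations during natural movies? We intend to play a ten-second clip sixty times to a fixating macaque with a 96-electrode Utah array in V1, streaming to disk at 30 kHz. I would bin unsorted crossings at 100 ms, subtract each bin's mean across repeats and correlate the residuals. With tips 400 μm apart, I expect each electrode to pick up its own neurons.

That spacing doesn't guarantee separate events. On macaque V1 Utah arrays, a large share of unwhitened crossings land within half a millisecond of crossings on other electrodes, and count correlations are broadly higher than after whitening. Subtracting the mean movie response only removes what repeats across trials, so it won't take care of this.

Whiten your 30 kHz data across channels first. Make X by high-passing at 300 Hz (third-order Butterworth, forward and reverse) and taking away the across-channel median. Get the eigenvectors E and eigenvalues Λ of its channel covariance, regularize any eigenvalues close to zero, and set W = EΛ^(−1/2)Eᵀ. Use this first WX to flag 3σ crossings. Then fit W again on the unflagged parts of X and multiply the full recording by it.

Your spikes are the crossings at 6σ of the whitened background, aligned to their minima. Throw out anything over 20σ, and when minima come within 0.2 ms, take the lower.

Most channels will retain their rates and spike shapes, while the coincidences mostly vanish. Bin those spikes and run your residual analysis on them.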